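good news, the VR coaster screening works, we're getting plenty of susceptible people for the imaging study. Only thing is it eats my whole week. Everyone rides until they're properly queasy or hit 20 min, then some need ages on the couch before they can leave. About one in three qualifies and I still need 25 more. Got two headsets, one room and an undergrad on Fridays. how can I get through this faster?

At one in three, you have about 75 rides to go, so the biggest saving is choosing who rides. Send out the MSSQ-Short and VIMSSQ online and invite the highest scorers first. They're imperfect predictors, but even reaching one in two saves 25 sessions.

Next, check when your existing qualifiers first reported symptoms. If nearly all had mild nausea by ten minutes, and few others did, make that your criterion and cap the ride there. Stopping at mild nausea should shorten couch time too. If imaging needs proof of sustained nausea, keep the full ride for those showing early symptoms and release the rest. Check whether these changes need an ethics amendment, and record which version each person had.

Move recovery to a nearby seat where someone can watch them, with water, cool air and sick bags, and keep your usual discharge criteria. You can then book 20 minute slots, cleaning one headset while the other is in use. If recovery has to stay in the room, book the likeliest sufferers before lunch or last. I'd avoid simultaneous riders, since hearing someone get queasy can affect ratings.

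Train the undergrad with a checklist and batch everything into Fridays plus one afternoon. At 15 to 20 people weekly, that's roughly a month. Do the imaging eligibility form before booking, so nobody rides who can't be scanned.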